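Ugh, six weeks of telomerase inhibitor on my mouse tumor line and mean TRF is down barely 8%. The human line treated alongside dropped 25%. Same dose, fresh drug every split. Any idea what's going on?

Most likely your mouse telomeres just started longer. An 8% drop from 40 kb is 3.2 kb, while 25% from 5 kb is only 1.25 kb, so the drug may be working fine. Mouse TRFs also include subtelomeric DNA, roughly 10 kb in C57BL/6 with HinfI, which dilutes percentage losses but cancels in kilobase differences. Compare base pairs lost per population doubling against vehicle controls, expecting roughly 50 to 150.

An 8% change is also close to gel error, so run starting, vehicle and treated DNA together by pulsed-field electrophoresis. Q-FISH is better for spotting critically short ends.

If loss per doubling really is low, run a TRAP dose response in both lines, since potency can differ between species. Reversible inhibitors such as BIBR1532 wash out during extraction, so add those directly to the reaction. Poor inhibition calls for a higher tolerated dose or Tert knockout. For a quicker phenotype, use a line with shorter telomeres.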